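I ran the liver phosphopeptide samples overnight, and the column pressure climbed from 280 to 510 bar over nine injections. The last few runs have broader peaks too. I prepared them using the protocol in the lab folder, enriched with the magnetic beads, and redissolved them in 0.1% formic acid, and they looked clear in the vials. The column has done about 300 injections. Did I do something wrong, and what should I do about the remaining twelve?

My best bet is that carried-over magnetic beads are clogging the inlet. That happens easily, even with clear-looking samples, and doesn't mean you prepared them badly.

Pause the queue. Put the remaining twelve on the magnet for two minutes, transfer the liquid, spin at 16,000 g for ten minutes, and move it to fresh vials, leaving a few microlitres behind.

With the flow stopped, disconnect the column, then restart. High pressure means an upstream blockage, so replace the filter, trap or tubing responsible. Otherwise, check the emitter and wash the column with 80% acetonitrile, which may clear liver lipids but won't remove beads. If pressure stays high, replace the column, which is reasonable after 300 injections.

Check a standard before resuming, and rerun the broad-peaked samples if you can.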